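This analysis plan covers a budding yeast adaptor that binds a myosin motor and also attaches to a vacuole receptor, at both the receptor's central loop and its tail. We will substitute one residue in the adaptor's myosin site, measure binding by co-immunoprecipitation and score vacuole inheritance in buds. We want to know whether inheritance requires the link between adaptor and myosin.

The customary first control would be to show that the mutant still precipitates the whole receptor. We will not rely on it, because the tail might sustain that band after the loop contact has failed, or the reverse.

Using the same tagged adaptor constructs as in the inheritance assay, we will compare wild type and mutant against whole, loop-deleted and tail-deleted receptor. Inputs and adaptor expression must match, and wild type must recover all three. If the mutant loses one, we will disable each contact separately, alongside an unaltered control, to learn which inheritance needs.

Is this certain to expose a second defect? No. A deletion that wild type cannot bind is uninformative. The precedent, in the mammalian protein Alix, also rests on unquantified blots and anecdote, so only our own lanes can say whether this pair behaves similarly.

We will favor the myosin explanation for an inheritance defect if the mutant matches wild type on all three receptors. If it loses either shortened receptor, we will report the phenotype as confounded.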